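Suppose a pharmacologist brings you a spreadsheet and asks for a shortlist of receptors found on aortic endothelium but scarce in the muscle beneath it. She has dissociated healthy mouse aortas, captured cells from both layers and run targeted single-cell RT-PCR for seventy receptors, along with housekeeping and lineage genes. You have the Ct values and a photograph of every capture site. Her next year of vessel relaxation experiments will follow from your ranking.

Your ranking depends on which cells you call endothelial. Most of you would take cells with Cdh5 and without Myh11. But preamplification picks up tiny amounts of RNA, and in a fresh aortic preparation every endothelial cell may show a little Myh11. You could throw away the very population she asked about. So ask how much Myh11 each cell has compared with real muscle.

Start with the basics. Make sure the assays span introns, because leftover genomic DNA can light up any cell. Keep photographed singlets expressing Gapdh and Hprt. Convert Ct to expression as 2^(LoD − Ct), usually with a detection limit of 24, and give undetected reactions zero.

Now comes the decisive step. Use her smooth muscle cells as your reference, and plot each foreign marker in both groups. If Myh11 is faint across the candidates, find each group's median Ct and draw a line midway, provided there is a clear gap there. Remember that higher Ct means less RNA. Keep Cdh5-positive cells on the high side, plus those with no Myh11. Remove cells at muscle strength and label overlapping ones ambiguous. For Ptprc, which normally lacks this background, detection is enough to exclude.

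Next, get a second opinion from other genes. Your endothelium should generally have Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf. If both pairs are strong, suspect two cells.

Only now do you rank receptors by frequency and level in each lineage. Tally what each filter removed in each condition, and investigate heavy losses. Move your line a cycle or two and rank again. Distrust any receptor that rises with residual Myh11, since its signal may come from muscle.

The evidence for this background is slim, and we cannot yet say whether it is transcription or carryover. In lung, brain or skeletal muscle, strict exclusion can work well, so always look at the plot first.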